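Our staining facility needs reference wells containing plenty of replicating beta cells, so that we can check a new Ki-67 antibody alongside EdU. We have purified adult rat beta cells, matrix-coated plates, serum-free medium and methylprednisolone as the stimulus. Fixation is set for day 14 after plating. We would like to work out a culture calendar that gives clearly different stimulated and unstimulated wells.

The calendar follows from three things that must happen to produce an extra labeled nucleus.

First, the steroid must reach a cell that can still respond. These cultures respond when exposure begins by day 3, but can lose that ability by day 6 while staying alive. Dosing only for the last few days could therefore leave the reference wells looking like vehicle, and cast doubt on a good steroid or antibody.

Second, the cell needs about three days to reach S phase, so a 72-hour pulse should begin at least two days after dosing starts.

Third, cells must still be entering the cycle near fixation. Continuous exposure begun early keeps recruiting them for roughly two weeks, so there is no response to save by waiting.

Together, these give the schedule. Add vehicle or 0.1–1 µM 6α-methylprednisolone on day 1, renew with the medium every three days, and supply 10 µM EdU on days 11–14.

The starting window rests on limited evidence from rat cells. Compare early and delayed starts before preparing references from another species.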